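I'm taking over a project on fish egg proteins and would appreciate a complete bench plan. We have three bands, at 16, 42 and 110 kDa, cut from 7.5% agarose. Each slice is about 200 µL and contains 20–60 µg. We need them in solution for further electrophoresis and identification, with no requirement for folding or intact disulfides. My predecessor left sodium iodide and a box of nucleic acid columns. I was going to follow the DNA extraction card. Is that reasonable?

The columns will serve, but the DNA procedure tends to leave protein bound to the silica. The change that matters most is adding a thiol before melting, which may stop oxidation from creating aggregates that resist elution.

1. Give each slice 2 mL of 7.5 M NaI and 800 µL of 3.75 M NaCl. Final concentrations of 5 M and 1 M give good binding, better than guanidine salts do.
2. Confirm the agarose dilution. Yours is 7.5% divided by 15, or 0.5%. Recovery drops above 0.8%, while further dilution adds spins.
3. While the tube is still cool, add 30 mg of fresh DTT, making about 1%. Do not postpone this, because DTT at elution alone cannot make up for it.
4. Adjust the pH to just under 5. This should help the 16 kDa protein somewhat.
5. Stop heating as soon as the slice dissolves. Spin successive portions through one column, saving the flow-through.
6. Rinse with absolute ethanol and save that too. Water or 70% ethanol would remove protein.
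7. Elute in 20 mM Tris, pH 8, containing 0.1% SDS. If your identification workflow cannot accept SDS, use 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5, accepting a somewhat lower yield and any cleanup it requires. Plain water or Tris will fail.

Roughly three quarters is a reasonable recovery to hope for, but support for the method is limited and column brands vary. First take a known amount of spare protein through it with and without DTT. Run equal proportions of input, desalted flow-through, rinse and eluate on SDS-PAGE beside an input dilution series. Protein in the flow-through calls for more salt or a lower pH. If it is absent from every recovered fraction, suspect retention on the column, check your DTT and use the SDS eluent.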